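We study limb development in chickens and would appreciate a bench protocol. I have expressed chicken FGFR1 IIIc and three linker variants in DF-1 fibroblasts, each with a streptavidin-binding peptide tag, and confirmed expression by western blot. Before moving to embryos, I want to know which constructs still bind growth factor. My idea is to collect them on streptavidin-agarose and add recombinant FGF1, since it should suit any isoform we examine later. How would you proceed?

I would use FGF2 for these IIIc constructs. FGF1 can adhere strongly to streptavidin-agarose even though it is the less basic protein. That material elutes with the receptor-bound ligand, so you could take an inactive construct into embryos believing that it binds. The evidence is narrow and the conditions may need adjusting for chicken receptor, so begin with just wild type and empty resin.

1. Lyse roughly two million cells per sample in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40, plus protease inhibitors. Sonicate briefly and spin out the debris.
2. Mix the supernatant with equilibrated resin for one hour at 4°C. Rinse with lysis buffer and then PBS.
3. Prepare an equal volume of empty resin, and carry it through every remaining step.
4. Put 5 µg FGF2 into each tube and incubate for another hour at 4°C. There is no need to add heparin.
5. Wash in lysis buffer with the Nonidet P-40 raised to 0.3%, and finish with PBS.
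6. Elute with Laemmli buffer and probe for FGF2 and FGFR1, using an antibody that recognizes your chicken construct.
7. Check that the empty resin carries far less ligand than the wild-type sample. If it does not, adjust resin volume and wash number, because a dominant background cannot be subtracted reliably.
8. Run all the constructs. Subtract the empty-resin FGF2 signal from each, divide by its receptor signal, and compare with wild type.
9. Repeat at lower doses before describing affinities as equal. In 500 µL, this dose is around 600 nM and could saturate weaker receptors too.

Check surface expression separately, since a receptor trapped inside the cell can still bind in lysate. Should you later need FGF1 for IIIb isoforms, test supports and blocking conditions with ligand alone first.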